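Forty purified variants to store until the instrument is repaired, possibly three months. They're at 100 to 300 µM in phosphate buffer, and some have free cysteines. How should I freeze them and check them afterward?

Flash-freeze them at their current concentrations in 50 to 100 µL single-use aliquots in liquid nitrogen, and store at −80 °C. Add 10% glycerol and, unless they have structural disulfides, 1 mM neutralized TCEP. Sodium phosphate can acidify sharply on freezing, and TCEP keeps poorly in it, so I'd first desalt into 20 mM HEPES, pH 7.5, with 150 mM NaCl. Test an overnight freeze on wild type and two fragile variants before committing all forty.

Afterward, thaw quickly, spin hard, exchange into fresh assay buffer and remeasure concentration. Run a nonreducing gel for disulfide dimers, and compare melts or size-exclusion profiles with ones taken before freezing, at least for a subset and any that lose material. Check wild-type activity against its old value before starting the series.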